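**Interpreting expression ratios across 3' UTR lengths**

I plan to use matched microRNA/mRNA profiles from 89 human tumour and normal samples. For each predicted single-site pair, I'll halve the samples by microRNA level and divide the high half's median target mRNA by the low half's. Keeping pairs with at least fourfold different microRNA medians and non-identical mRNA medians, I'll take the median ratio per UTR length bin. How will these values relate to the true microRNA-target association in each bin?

If the binned ratios turned out to be misleading, the first step to revisit would be pair selection, since discarded pairs never appear in the result. The fourfold rule selects on the microRNA alone. It restricts the answer to strongly varying microRNAs, but does not favour either direction of mRNA change. The non-identical rule does select on the outcome, removing ratios of exactly one, and so can push a bin's median away from one.

For that to matter, ties must form an appreciable share of a bin. With continuous expression values they are very rare. They become common mainly when low signals are set to a fixed floor, in which case they represent undetected transcripts whose association could not be measured anyway. Counting ties per bin, and recalculating with them restored, would reveal any such dependence.

The other step is the sample split. High and low halves may differ in tissue or tumour status, so an mRNA can follow a microRNA without being regulated by it. Such differences can easily exceed the modest effect of a single site. Many will cancel across pairs, but some may persist if UTR length tracks tissue-specific expression. This is a real limit on causal interpretation, although the resulting covariation is still part of the association in these samples.

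The values should therefore approximate the typical high-versus-low association for measurable pairs with strongly varying microRNAs, with little bias from the filters unless floored values are common. They will probably lie near one, with lower values indicating an inverse association. They are not the strength of repression at functional sites, because false predictions dilute that signal and tissue composition contributes to it. Attributing a length trend to targeting would require comparison with length-matched genes lacking the site, adjusted for tissue and tumour status.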